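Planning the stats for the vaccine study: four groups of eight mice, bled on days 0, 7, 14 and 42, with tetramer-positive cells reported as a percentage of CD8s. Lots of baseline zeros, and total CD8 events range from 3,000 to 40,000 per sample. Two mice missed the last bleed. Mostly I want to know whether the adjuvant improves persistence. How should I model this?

I'd fit a beta-binomial mixed model to the counts of tetramer-positive cells out of total CD8 events. This allows for the varying precision and handles zeros without pseudocounts. In R's glmmTMB, use cbind(pos, total - pos) ~ group * day + (1 | mouse), with family = betabinomial and day as a factor.

Fit days 7, 14 and 42, and report day 0 as a background check, since nearly all-zero baselines can destabilise the estimates. Keep the two incomplete mice without imputing anything. That is valid if the missed bleeds were unrelated to their responses, so check why they were missed.

Define persistence beforehand. I'd make the primary contrast the change from day 14 (or day 7, if that is your expected peak) to day 42, comparing adjuvant with the matching unadjuvanted vaccine. Use emmeans to report that ratio of odds ratios with its 95% interval. Make the day 42 difference secondary, because a higher late frequency could simply reflect a bigger peak. Apply Holm correction if you compare several adjuvants.

Check the fit with DHARMa and plot each mouse's trajectory. If the model won't converge, compare each mouse's log ratio of day 42 to peak using Welch's t-test, adding 0.5 to the counts. For any bleeds still to come, collect more events, since 0.1% of 3,000 is only three cells.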